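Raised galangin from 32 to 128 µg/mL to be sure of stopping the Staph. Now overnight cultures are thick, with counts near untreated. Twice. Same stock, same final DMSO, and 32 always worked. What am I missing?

You've probably overshot galangin's active window. Some flavonols inhibit S. aureus only over a narrow range, with growth returning at two to four times the MIC, often called the Eagle effect. Precipitate alone could explain the thickness, but your counts show that the Staph really is growing.

Results differ between labs, so check with your strain. Run a twofold series from 2 to 512 µg/mL, all from one culture, with constant DMSO and cell-free blanks. Read every well, hourly for 24 hours if you can, since an endpoint misses temporary inhibition. If 32 now fails too, suspect a deteriorated stock, a heavier inoculum or a contaminant, so make fresh stock, check for about 5 × 10^5 CFU/mL and streak for purity.

The cause is uncertain, but poorly soluble galangin may aggregate or crash out at 128, leaving less dissolved than at 32. To check, make up 32, 64 and 128 in sterile broth and incubate as usual. Look for crystals under the microscope after an hour and overnight, then spin and measure the supernatants by HPLC or UV. Less dissolved galangin at 128 than at 32 would point to precipitation. Without an instrument, inoculate the supernatants and see which still inhibit.

For simply stopping growth, go back to 32, as even 64 may work less well. Add the DMSO stock directly to warm broth while vortexing and avoid aqueous intermediate dilutions. Hydroxypropyl-beta-cyclodextrin can keep more dissolved, but it may reduce activity and needs its own control. Report the lowest concentration that reproducibly prevents growth as the MIC, along with any higher ones that permit it, rather than "MIC > 128".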